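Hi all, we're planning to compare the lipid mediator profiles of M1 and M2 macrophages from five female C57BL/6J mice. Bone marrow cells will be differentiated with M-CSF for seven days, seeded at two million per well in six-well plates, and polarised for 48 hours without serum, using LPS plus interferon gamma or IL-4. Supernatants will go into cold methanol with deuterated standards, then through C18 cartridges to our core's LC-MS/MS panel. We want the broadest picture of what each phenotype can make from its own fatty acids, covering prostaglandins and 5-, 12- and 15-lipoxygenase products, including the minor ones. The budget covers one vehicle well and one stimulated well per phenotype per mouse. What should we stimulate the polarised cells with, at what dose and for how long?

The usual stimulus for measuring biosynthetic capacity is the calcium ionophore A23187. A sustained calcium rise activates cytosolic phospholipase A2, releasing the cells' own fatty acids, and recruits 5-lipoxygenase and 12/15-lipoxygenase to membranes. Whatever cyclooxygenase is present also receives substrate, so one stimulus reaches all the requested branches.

Reaching a branch is different from driving it near capacity. Treating ionophore output as everything a cell can make assumes that a short calcium signal is sufficient, and a comparison with vehicle alone cannot test that assumption. It would show an increase without showing how much had been missed.

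The shortfall is a matter of observation and could not be inferred from the pathway. In polarised mouse marrow-derived macrophages, 15 minutes with 2.5 µM A23187 can yield substantially less across the cyclooxygenase and 5-, 12- and 15-lipoxygenase branches than three hours with sterile-filtered Staphylococcus aureus-conditioned medium. Not every laboratory agrees, and the cause and size of the difference are uncertain.

With one stimulated well available, conditioned medium is the better default. Replace the polarisation medium with 1.5 mL of PBS containing 1 mM calcium chloride, add conditioned medium to 1%, and incubate for three hours at 37°C, against 1% uninoculated broth as vehicle. Use a single batch throughout, since potency may vary. Verify in the first mouse that each product class rises above vehicle, and retitrate dose and time if induction is weak. Products that remain undetected should not be reported as beyond the cells' capacity.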